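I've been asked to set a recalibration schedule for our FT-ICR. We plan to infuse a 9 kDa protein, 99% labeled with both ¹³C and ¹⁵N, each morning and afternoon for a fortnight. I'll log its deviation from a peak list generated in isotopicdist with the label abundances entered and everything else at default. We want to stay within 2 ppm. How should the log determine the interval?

Every entry will be a difference between a measurement and a calculation, yet the schedule charges all of it to the measurement. That is unsafe when the calculation comes from a tool designed for quite different inputs, because its own error may be the larger one.

My peak list would come from a natural-abundance routine handling an almost wholly heavy molecule. Changes over time would still show, but zero would be misplaced. We might recalibrate daily and never pass or, worse, tune the instrument to false masses.

At this enrichment, isotopicdist can miss by over 15 ppm, roughly 0.14 Da for our protein. Defaults suited to unlabeled molecules are probably to blame, but the evidence is sparse and gives no sign for a correction. I'll build the list with emass, whose direct centroids support 1 ppm work. First I'll test its 100% result against the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen, requiring agreement well within 1 ppm. Then I'll start the log, and set the interval comfortably shorter than the time taken to drift 2 ppm.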